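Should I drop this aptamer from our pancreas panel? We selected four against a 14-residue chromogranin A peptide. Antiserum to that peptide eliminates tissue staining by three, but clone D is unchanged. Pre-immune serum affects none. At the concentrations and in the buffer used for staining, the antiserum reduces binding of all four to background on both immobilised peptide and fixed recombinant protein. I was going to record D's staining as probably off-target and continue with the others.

Yes, that is the reasonable reading.

Persistent staining can mislead when an antiserum covers only part of a peptide and the aptamer binds the remainder. Fourteen residues leave room for that. However, your antiserum stops D binding both the peptide and the fixed protein under staining conditions. It evidently obstructs D's site, so you have no reason to search for a second epitope on antibody-captured peptide.

Your other controls complete the argument. The loss of staining by three clones shows that the antibodies reach chromogranin A in the sections. The lack of an effect from pre-immune serum argues against serum simply degrading the DNA or suppressing all staining. D's signal therefore survives a treatment that prevents its binding to the intended target, and most likely comes from something else.

I would proceed as follows.

1. Confirm that blocked and unblocked images were taken with identical settings and were not saturated, as you would for any intensity comparison.
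2. Look at your usual no-aptamer section. This tells you whether to attribute the signal to D itself or to background from the tissue and detection reagents.
3. Remove D from the staining panel. Record that it binds the target in vitro, but that its pancreatic staining is probably off-target. There is no need to identify the other molecule unless it interests you.
4. Titrate the remaining three on adjacent sections, and choose the one with the best contrast between islets and surrounding exocrine tissue.
5. Continue your normal validation of that clone, keeping antiserum-blocked and pre-immune sections alongside it. Use knockout tissue if you can obtain it, since that is a stronger specificity test than blocking.

When you write this up, put D's binding data next to its tissue images, and state the serum dilution and aptamer concentration. Readers will then be able to see why you excluded it.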